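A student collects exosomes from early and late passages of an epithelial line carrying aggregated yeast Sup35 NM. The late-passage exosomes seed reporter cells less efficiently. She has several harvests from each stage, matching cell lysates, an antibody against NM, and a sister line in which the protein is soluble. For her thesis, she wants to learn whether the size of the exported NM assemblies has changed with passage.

**1. Most people would begin with SDD-AGE. Why would matching lanes leave her question open?**

That technique displays SDS-resistant polymers well, but loses fragile assemblies and scarcely resolves small ones. The passages could have very different oligomer contents and still look alike.

**2. What should she do to reveal such a difference?**

She should cross-link whole exosomes before they encounter detergent. Samples containing equal NM in PBS receive fresh glutaraldehyde at 0.005% for 15 minutes at 37°C, followed by a Tris quench, SDS-PAGE, and immunoblotting. For every harvest, she divides the monomer, oligomer, and large-multimer signals by the lane total. Lysates cannot stand in for exosomes, because similar cells may export different assemblies.

**3. Suppose the treated exosomes give a smear. Has she found the aggregates responsible for seeding?**

She cannot yet tell. Soluble NM can smear when cross-linked within exosomes while staying monomeric in lysate, so she must treat both materials from the sister line. Reproducible differences in discrete bands beyond that background support a size change. They do not prove that it altered seeding, and she should also compare particle counts.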